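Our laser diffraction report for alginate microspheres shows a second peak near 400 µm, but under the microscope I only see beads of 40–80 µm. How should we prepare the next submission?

The 400 µm peak is most likely clumped beads, so send a dilute, well dispersed suspension.

- Suspend the beads in their filtered storage solution with about 0.05% Tween 20, pipetting gently. Avoid phosphate and citrate, which swell or dissolve calcium alginate.
- Request the same liquid, degassed and without extra surfactant, as the dispersant, since bubbles also appear at this size.
- Ask for a blank, then runs before and after 30 to 60 seconds of gentle sonication.

A peak that shrinks with sonication indicates clumps, while one that appears in the blank or grows with stirring suggests bubbles.

Before sending, pass a spare portion through a 150 µm sieve and inspect what remains. One 400 µm bead has the volume of about 300 beads of 60 µm, so rare oversized ones could also explain it.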